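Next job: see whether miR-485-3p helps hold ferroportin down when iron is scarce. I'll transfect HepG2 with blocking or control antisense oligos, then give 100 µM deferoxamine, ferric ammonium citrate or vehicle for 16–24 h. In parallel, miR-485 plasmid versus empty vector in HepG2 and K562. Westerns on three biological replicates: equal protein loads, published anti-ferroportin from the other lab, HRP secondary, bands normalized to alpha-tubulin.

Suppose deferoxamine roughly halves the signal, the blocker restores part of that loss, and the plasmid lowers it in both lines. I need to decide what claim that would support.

Deferoxamine chelates iron, prompting iron regulatory proteins to bind the 5′ iron-responsive element of ferroportin mRNA and curb translation. A microRNA acting at the 3′ UTR could add to that repression, so blocking it should give only partial rescue. The blocker tests the endogenous 3p strand, while the plasmid tests whether extra miR-485 is enough to lower the protein.

Could the band be something other than ferroportin? An unrelated protein would have to be recognised by this published antibody, run at the expected size and also fall with chelation. That is unlikely, and the iron-loaded lanes, where it should rise, provide a built-in check.

If the pattern holds across the three replicates, I can claim that endogenous miR-485-3p helps keep ferroportin protein low in iron-depleted HepG2 cells, and that miR-485 overexpression lowers it in both lines. Comparing the blocker's effect under deferoxamine and vehicle will show whether that repression strengthens when iron is scarce. Direct targeting would be a separate claim, needing a 3′ UTR reporter with the binding sites mutated.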